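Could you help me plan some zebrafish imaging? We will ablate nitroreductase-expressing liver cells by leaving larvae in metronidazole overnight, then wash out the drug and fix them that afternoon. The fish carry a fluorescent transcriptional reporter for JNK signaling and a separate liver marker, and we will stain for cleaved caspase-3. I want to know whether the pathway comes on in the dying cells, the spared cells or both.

Ablation timing can decide which cells a JNK reporter labels. In fly wing discs expressing hid, a short pulse plus recovery labels dying and surviving cells, a long pulse plus recovery labels mainly survivors, and fixing directly after a short pulse shows little. This isn't established for zebrafish or your trigger, so test it.

Run a shorter exposure beside the overnight one, sampling at washout and after recovery, with identically treated nitroreductase-negative siblings. If different cells are labeled, run a time course and report each schedule. Otherwise, keep your protocol and restrict conclusions to the sampled times.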